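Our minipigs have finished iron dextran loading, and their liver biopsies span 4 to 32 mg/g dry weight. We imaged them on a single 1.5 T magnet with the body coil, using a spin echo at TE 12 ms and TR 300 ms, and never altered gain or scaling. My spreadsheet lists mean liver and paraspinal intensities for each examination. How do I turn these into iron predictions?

Most people would take the liver-to-muscle ratio, which can add more noise than it cancels when the scanner's scale is already constant. Your short TR and iron range make that particularly likely. Use the liver column as it stands: regress ln(biopsy iron) on it, then calculate iron as exp(intercept + slope × liver mean). Support for this is still narrow, so try the ratio too, holding out whole pigs, and switch only if prediction errors shrink. Your liver-only equation holds only while the hardware and settings stay the same.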